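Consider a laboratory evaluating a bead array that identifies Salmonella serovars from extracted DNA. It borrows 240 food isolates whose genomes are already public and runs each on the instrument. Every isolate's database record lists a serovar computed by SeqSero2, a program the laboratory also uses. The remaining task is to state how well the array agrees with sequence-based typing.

Run SeqSero2 yourself, then divide matches by isolates compared, separately for stored and fresh calls. The same program need not reproduce its database entries. Even a few percent of differences, mostly toward one serovar, can explain most of an instrument's apparent errors.

For conflicting groups, build a tree of the disputed antigen gene with references for both serovars, and cluster core genome allele profiles and gene content. Relabel when these all support the fresh call. SISTR's core genome serovar label cannot arbitrate, because it names the nearest reference, whose antigens may differ.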